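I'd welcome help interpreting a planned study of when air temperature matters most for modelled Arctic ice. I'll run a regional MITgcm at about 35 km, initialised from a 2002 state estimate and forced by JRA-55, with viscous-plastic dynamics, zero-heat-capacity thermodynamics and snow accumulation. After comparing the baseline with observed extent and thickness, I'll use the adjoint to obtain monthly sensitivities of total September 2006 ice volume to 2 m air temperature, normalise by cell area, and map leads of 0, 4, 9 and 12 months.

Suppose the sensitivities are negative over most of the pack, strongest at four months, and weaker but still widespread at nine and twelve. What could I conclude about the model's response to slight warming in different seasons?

If this misled me despite a good baseline, I'd first suspect the linearisation, which matching extent and thickness cannot test. Snow loss and ice disappearance are thresholds, and viscous-plastic dynamics are awkward to differentiate. For slight warming, though, these should mainly cause local errors near the ice edge, and reversing a coherent pack-wide pattern would take much more. Small positive and negative forward perturbations would establish the usable amplitude.

I'd also consider the missing heat capacity, which makes ice respond too promptly and can advance melt by roughly weeks. That matters when transferring the timing to real ice, but the question concerns this model, which still carries memory in thickness, snow and ocean heat.

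So I'd conclude that slight warming over most of the pack reduces modelled September 2006 volume, and that among the four leads, a degree of warming around May has the greatest effect per unit area. Earlier melt amplified by summer albedo feedback is the likely explanation, though the maps alone don't isolate it. Warming in December or the previous September has a smaller but lasting effect, consistent with reduced growth and delayed freeze-up. This applies to that year's trajectory with other forcing held fixed, and the intervening monthly maps would locate the exact peak.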